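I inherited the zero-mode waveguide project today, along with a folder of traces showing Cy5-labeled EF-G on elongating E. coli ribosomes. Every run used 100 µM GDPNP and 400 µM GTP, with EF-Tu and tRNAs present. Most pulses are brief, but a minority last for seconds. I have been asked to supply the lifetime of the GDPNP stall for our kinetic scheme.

These long pulses begin with analog-loaded EF-G, but they may end when GTP replaces the analog on the ribosome. Rebinding GDPNP would delay that ending, so this folder alone cannot give me an intrinsic lifetime.

I can't see exchange directly, but I can test for it. I'll run GDPNP:GTP at 1:4, 1:1, and 4:1, plus GTP alone, always totaling 500 µM. Each gets an independent two-exponential fit, corrected for bleaching. If only the slow fraction climbs, I'll supply one number. If the slow lifetime climbs too, I'll propose exchange and list lifetimes by ratio.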